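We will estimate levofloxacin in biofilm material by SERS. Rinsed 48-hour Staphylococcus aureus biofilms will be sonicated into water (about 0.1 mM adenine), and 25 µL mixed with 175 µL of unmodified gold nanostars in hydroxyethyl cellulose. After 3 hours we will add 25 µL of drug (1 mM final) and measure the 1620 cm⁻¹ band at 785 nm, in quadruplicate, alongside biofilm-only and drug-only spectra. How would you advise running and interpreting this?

SERS reports molecules within a few nanometres of the gold, so the band measures levofloxacin's share of the surface. Adenine ends up at about 11 µM, while a typical nanostar suspension offers, very roughly, micromolar binding sites or fewer. There is therefore enough adenine, even before counting proteins and nucleic acids, to coat the tips during its three-hour head start. Levofloxacin's ninetyfold excess helps, but adenine binds gold much more strongly and is unlikely to be displaced efficiently. Hydroxyethyl cellulose will not exclude such a small molecule.

Biofilm bands near 1620 cm⁻¹ could also mimic a weak drug signal. The biofilm-only spectrum handles that overlap, but subtracting it cannot restore signal lost through blocking.

The likely result is a strong adenine band near 735 cm⁻¹ and a levofloxacin band that is much weaker than in the drug-only sample, or absent. That would not mean the biofilm had consumed or excluded the drug. First compare drug added before, with and after biofilm material, including an adenine-only matrix. Then calibrate across several concentrations in matched biofilm extract with fixed timing, since 1 mM may saturate the available sites, and confirm with the band near 1395 cm⁻¹. If suppression leaves no usable slope, extract the drug before SERS or use HPLC.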